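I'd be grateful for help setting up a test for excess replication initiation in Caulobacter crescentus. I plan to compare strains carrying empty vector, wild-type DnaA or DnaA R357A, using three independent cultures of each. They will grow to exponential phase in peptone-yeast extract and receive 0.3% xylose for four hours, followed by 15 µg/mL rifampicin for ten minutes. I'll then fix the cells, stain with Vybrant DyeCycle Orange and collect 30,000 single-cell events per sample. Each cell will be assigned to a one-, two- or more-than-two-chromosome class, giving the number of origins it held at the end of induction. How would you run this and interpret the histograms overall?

Let's follow one chromosome. The dye reports DNA mass, which equals origin number only after every active fork finishes. Rifampicin blocks new initiation, but copying four megabases takes roughly an hour or more. In ten minutes we complete only a small part of a round, and fixation then stops the forks. A cell with two recently fired origins can look like one chromosome, and one with three or four origins can fall near two.

Could longer exposure distort things instead? Rifampicin also stops transcription, and crowded forks may stall, but that mainly blurs or undercounts high classes and is unlikely to invent them. We should also check RNA staining with an RNase-treated aliquot, and make sure our singlet gate retains filaments.

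As written, we will get smeared histograms that underestimate origins, although severe over-replication may still show as a tail. We should extend rifampicin to about three hours, adding cephalexin to prevent division, and confirm that the empty-vector peaks at one and two are sharp and stable with further incubation. Then we fix, stain and compare the fractions above two. R357A exceeding wild-type DnaA at similar protein levels supports excess initiation, while any persistent smear should be reported as DNA content.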